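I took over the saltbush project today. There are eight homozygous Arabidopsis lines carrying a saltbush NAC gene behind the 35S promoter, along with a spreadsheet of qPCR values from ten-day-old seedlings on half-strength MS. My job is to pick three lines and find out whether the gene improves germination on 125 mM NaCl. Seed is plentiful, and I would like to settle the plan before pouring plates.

What I need to know is how much transcript these lines have while germinating on salt, and the spreadsheet cannot tell me. Stress can alter 35S activity or RNA stability, so a strong line could lose its message and make a protective gene look useless. Nobody knows how common that is, but checking is cheap.

I'll sow all eight lines and wild type with and without 125 mM NaCl, three independent pools each, and harvest at 60 hours, inside my scoring window. Using references that hold steady on salt, I'll calculate ΔCt = Ct(transgene) − mean Ct(references). **The three lines with the lowest ΔCt on salt go forward.**

Beside their germination scores I'll report retention, 2^−(salt ΔCt − control ΔCt), where one means no change. Any drop has to exceed the scatter among pools before I believe it. If only one line drops, I'll suspect its insertion site and use another. If several do, I'll suspect the construct and record any lack of tolerance as inconclusive.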